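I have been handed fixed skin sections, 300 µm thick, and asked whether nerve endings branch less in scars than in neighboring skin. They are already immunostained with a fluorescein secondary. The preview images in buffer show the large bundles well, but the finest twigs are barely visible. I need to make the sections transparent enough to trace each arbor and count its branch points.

Most people would reach for RIMS, and that was my first plan too. It is the wrong choice when brightness comes first. RIMS is roughly 80-88% w/v iohexol, which dims fluorescein and other xanthene dyes more as its concentration rises. Every twig I lose would look like a missing branch. I doubt an antifade would help, because faster bleaching does not appear to be the cause.

I will cut the iohexol to 32% and let other solutes restore the refractive index. That means OPTIClear: 3.2 g iohexol, 2.0 g N-methylglucamine and 2.05 mL 2,2'-thiodiethanol in water, taken to pH 7-8 with HCl and then to 10 mL. Scarred and normal sections will each rock for six hours at 37 °C in at least three volumes, then go straight under the microscope in that liquid.

I still expect some dimming, and the evidence in skin is thin. Before tracing anything, I will photograph shallow twigs in a spare section before and after immersion, with settings locked, and confirm that deep twigs are visible too.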